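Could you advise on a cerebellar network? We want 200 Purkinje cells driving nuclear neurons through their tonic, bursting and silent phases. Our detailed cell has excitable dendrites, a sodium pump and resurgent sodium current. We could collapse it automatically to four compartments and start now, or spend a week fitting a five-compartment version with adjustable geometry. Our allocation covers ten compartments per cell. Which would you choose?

Most people would ask about computing cost, but both versions fit your allocation.

What separates them is control over how far apart the spike sources sit. Automatic collapse draws them together, and a rhythm that depends on their partial independence can then lose a phase. Your dendrites are held quiet by potassium current during tonic firing, and a close soma probably defeats this immediately. Expect bursts and pauses alone, so that you might credit the nuclear neurons' responses to a normal Purkinje input they never received.

Take the week, and make the fifth compartment a long, narrow, active link between the soma and the three dendritic cylinders. This can recover tonic firing where extra dendritic load fails. Begin near 400 µm long and 3 µm wide, and redo the area correction whenever you change it. The right length depends on axial resistivity, so fit it against every phase of your detailed cell. Lengthen it if bursts start straight away, and search both ways if they vanish, since either extreme can remove them. As the link isn't anatomical, compare synaptic responses with the detailed cell before wiring the network.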